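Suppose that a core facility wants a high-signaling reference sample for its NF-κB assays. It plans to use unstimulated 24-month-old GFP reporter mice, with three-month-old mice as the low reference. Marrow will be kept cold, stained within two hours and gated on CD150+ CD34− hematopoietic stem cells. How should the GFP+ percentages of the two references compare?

The prediction requires translating a level of activity into a number of marked residents. That translation fails when marked material is removed quickly. At repaired DNA breaks in yeast, for example, a chemical label on newly installed packaging proteins barely rises, probably because it is erased soon after arrival.

Here activation supplies green stem cells, and differentiation may withdraw them faster in old marrow. Mild persistent activity may also produce too little GFP to score. The intended high reference could thus read lower, leading the facility to reject a working assay.

This reversal does occur, although evidence comes from one reporter line and its cause is unsettled: the positive percentage can decrease with age as basal signaling increases. Qualify the references by phospho-p65 (Ser536) in fresh pooled stem and progenitor cells, and by stem cell Il6 mRNA, IL-6R and TLR4. Attach no meaning to basal GFP until you have tested eight-hour induction with LPS plus Pam3CSK4 and compared replating of positive and negative stem cells at both ages.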